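Does a low count mean that little is there? Immunologists usually recognise Thetis cells in mouse lymph nodes by the protein RORγt. In young mice, one subset makes so little that many members fall outside the gate. They reappear when that requirement is dropped and a combination of surface markers is used.

A shortfall can thus come from the definition itself, and the place to investigate is among the rejects.

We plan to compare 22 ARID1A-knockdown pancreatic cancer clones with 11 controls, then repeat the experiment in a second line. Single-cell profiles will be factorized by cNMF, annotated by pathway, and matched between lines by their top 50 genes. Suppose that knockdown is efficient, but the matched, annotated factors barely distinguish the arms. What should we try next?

Annotation and gene matching together act as the gate, and the leftover factors are the uncounted cells. Concluding that knockdown does little could miss its most frequent effect. The comparison has a limit, however. The missed Thetis cells share an identity, whereas these cells may have no common state, probably because each derepresses different genes. Better markers would not recover them.

Return to the leftovers and find any factor that rises with knockdown. Even without enrichment or much coexpression, it may be an axis of transcriptional variability, recurring with different genes in each line. Compute median pairwise correlation among its highest-usage cells over its top 20 genes, and the Spearman correlation between clone usage and dispersion. Build a null by shuffling each gene and refitting 30 times. Require lower similarity and a higher dispersion correlation than the null, and seek corroboration from ATAC peak entropy. Treat the factor as technical if it tracks quality, and as variability if the evidence agrees after depth matching.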